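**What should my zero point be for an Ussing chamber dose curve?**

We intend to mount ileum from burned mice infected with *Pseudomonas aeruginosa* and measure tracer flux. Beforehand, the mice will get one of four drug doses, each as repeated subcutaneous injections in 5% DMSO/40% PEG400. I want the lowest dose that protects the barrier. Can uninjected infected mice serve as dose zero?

**Best answer**

Each dosed tissue will come from a mouse that received drug, solvents and fluid, while your zero received none. In this infection model, repeated vehicle injections alone roughly halve gut leak. Expect that in your chambers too, where even an inactive dose could look protective.

Whether solvents or fluid are responsible is unsettled, so pilot vehicle, equal-volume saline and no injections before reformulating. For the curve, make dose zero the vehicle alone, match volume, site and schedule throughout, and choose the lowest dose that clearly beats it.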